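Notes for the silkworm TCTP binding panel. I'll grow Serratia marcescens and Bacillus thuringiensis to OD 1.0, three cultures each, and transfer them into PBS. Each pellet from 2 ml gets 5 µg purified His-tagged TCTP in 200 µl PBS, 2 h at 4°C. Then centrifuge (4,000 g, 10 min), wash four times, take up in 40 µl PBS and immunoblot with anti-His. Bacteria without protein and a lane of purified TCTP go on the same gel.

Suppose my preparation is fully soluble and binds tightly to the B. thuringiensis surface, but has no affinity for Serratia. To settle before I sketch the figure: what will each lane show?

My first question is whether free TCTP could survive the washes and give Serratia a false band. If I leave roughly 10 µl behind from each 200 µl, the first spin retains about 250 ng, and four further twentyfold dilutions bring that to around 2 pg. A visible band would probably need a hundred times more or so, and larger washes widen the margin. Loosely stuck protein has four chances to dissociate, and a fully soluble preparation won't sediment at 4,000 g. Tightly bound protein should largely stay put.

I also wonder about proteolysis, since both species secrete proteases that could remove the tag. Transferring the cells into PBS discards most of those enzymes, though, and 4°C slows the remainder, so losing nearly all the bound signal seems unlikely.

I would therefore sketch a strong band in the purified TCTP lane, at roughly 20 to 25 kDa depending on the tag. All three B. thuringiensis samples incubated with TCTP get a band at the same position, with intensity depending on the amount captured and loaded. The three Serratia samples incubated with TCTP are blank there, as are both species without added protein.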